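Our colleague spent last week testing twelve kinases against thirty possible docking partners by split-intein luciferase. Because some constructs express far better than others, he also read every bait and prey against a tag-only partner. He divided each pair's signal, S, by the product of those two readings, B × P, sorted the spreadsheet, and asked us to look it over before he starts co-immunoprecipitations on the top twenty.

The shortlist should wait for a background calibration. His ratio assumes that ten times the B × P gives ten times the background. If it gives only five times as much, the ratio halves with every tenfold step, so faint non-binders climb while well-expressed binders sink. The order may be scarcely better than that of the raw counts.

He should repeat the run with its tag-only controls, some known binders and, most importantly, dozens of pairings unlikely to bind. These must cover the candidates' B × P range. Since his proteins share signaling pathways, he should bring in unrelated partners.

Using only those negatives, he should fit log S = α + β·log(B × P). Including candidates could pull the line up toward real binding. Each candidate then receives the score log S − α − β·log(B × P), and he takes the highest from among those exceeding the negatives' 95th percentile.

Negatives withheld from the fit should show no trend in score against B × P. If β proves close to one, his original ratio was adequate.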